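An insect physiologist might naturally assume that the longer a fruit fly stays in cold, short days, the more completely her ovaries shut down. In fact, egg development reaches a low point near three weeks and then picks up in the cold, probably as the arrest wears off.

Drug researchers meet a similar surprise in zebrafish larvae. An enzyme suppressed early in treatment can be working normally days later, although the drug is renewed each morning. Feedback may be responsible. What the two share is a pattern, in which the conditions persist and the response does not.

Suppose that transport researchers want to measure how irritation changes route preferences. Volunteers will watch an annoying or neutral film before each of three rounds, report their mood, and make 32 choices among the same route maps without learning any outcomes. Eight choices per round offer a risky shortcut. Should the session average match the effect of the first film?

The calculation treats a third provocation as equal to a first, although living things commonly react less as exposure mounts. With films in place of cold or drug, and shortcuts in place of eggs or enzyme, we should predict a smaller average. Planners would underrate the effect of a sudden annoyance.

Flies and fish cannot tell us how much smaller, or why. In mood experiments of this kind, people can report an equally changed mood after every film while their choices respond less each round, for reasons still unknown. As a rough guide, the average may miss a third to a half of the initial effect. The researchers should move all 24 shortcut choices into the opening round and base their estimate on it.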